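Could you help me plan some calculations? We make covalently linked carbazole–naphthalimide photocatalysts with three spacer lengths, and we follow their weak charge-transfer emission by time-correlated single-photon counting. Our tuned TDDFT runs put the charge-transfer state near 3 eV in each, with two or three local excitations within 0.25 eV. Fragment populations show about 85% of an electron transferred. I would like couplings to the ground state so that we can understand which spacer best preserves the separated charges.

Your populations come from adiabatic states, which blend charge transfer with nearby local excitations whether or not the partners are bonded. That blending can leak into the transition charges, and a pairwise analysis would multiply the leak by your 3 eV gap. Even at 85% transfer, recombination couplings could be 30 to 100 times too high. Expect separation couplings to be off by only about threefold or less, in either direction.

I would use multistate fragment charge difference. Divide each molecule consistently into donor and acceptor, and calculate their charge difference matrix across the ground state and all low excited states, bright or dark. Diagonalize it to identify a neutral set near 0 and a charge-transfer set near ±2. Carry the Hamiltonian into this basis and rediagonalize each set separately. The elements linking the sets are your couplings. Repeat with more states until recombination is stable.

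If coupling is weak and the states are localized, model the decays with Marcus–Levich–Jortner rates plus internal conversion, using relaxed energies with state-specific solvation.

Experience elsewhere is mixed, so run both treatments for each spacer and check them against your lifetimes.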